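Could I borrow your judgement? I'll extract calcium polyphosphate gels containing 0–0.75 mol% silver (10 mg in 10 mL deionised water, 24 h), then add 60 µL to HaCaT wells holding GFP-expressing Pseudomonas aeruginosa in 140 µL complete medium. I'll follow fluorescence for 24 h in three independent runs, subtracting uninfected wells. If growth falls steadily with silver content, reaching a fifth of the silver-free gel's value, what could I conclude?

Let me think about the water first, since 60 µL in 200 µL dilutes the nutrients and salts by 30%. That could shift growth a little, but Pseudomonas grows readily in 70% medium, and the silver-free extract brings exactly the same dilution. It can't create a trend that follows silver content. That comparator also accounts for the calcium and polyphosphate, while the uninfected wells remove background fluorescence. A steady, fivefold fall across three runs is what I'd expect from increasing silver ion release.

You could conclude that the silver-containing gels release enough silver to inhibit P. aeruginosa dose-dependently in this keratinocyte co-culture, cutting growth, as measured by fluorescence, by about 80% at the highest loading.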